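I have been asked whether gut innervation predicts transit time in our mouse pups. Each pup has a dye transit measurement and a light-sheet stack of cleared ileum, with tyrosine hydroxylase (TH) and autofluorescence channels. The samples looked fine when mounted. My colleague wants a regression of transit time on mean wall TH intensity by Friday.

My predictor could end up recording dissection quality. Outer muscle can peel off with the myenteric plexus, lowering signal while looking intact by eye and nearly so in slices. Before fitting anything, I'll reconstruct 3D surfaces from both channels, blinded to transit time, inspect every side, and keep only wall with complete myenteric and submucosal plexuses. With TH visible, I'll cut away bright bundles arriving from the mesentery, which autofluorescence outlines can retain. Then I'll divide summed TH by retained volume. Neither bias has been quantified, so I'll fit with and without trimming.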